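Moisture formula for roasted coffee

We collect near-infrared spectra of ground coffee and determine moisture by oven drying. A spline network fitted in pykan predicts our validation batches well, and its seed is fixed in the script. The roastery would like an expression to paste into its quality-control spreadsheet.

1. Convert about ten seeds to expressions, then redo at least three, including the poorest and your favourite, about six times apiece. Fixing the seed does not make conversion repeatable, even when network scores agree.
2. Keep every expression, because rerunning may not bring it back.
3. On validation batches, calculate each expression's R² with the network's predictions as the target. Below roughly 0.5, provisionally, the copy has failed. Check against oven values too, since smaller losses slip through.
4. Also try training with polynomial edges, which makes conversion unnecessary.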